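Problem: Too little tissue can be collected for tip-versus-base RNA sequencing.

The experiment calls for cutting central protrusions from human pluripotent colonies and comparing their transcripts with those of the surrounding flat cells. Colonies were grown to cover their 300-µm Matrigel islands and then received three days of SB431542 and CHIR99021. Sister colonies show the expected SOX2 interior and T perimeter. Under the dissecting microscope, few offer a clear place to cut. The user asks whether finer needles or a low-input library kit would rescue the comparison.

Diagnosis: Check that there is a protrusion to collect. View a confocal stack from the side. A continuous arch from one edge to the other is a dome, the usual outcome of inducing fully covered islands. Normal SOX2 and T domains commonly persist in domes and therefore do not qualify a batch for dissection. Better tools would merely let you sequence dome tops, which answers a different question.

Remedy: Remake the cultures with fewer aggregates. Change the medium the next morning and assess them in the afternoon. The time to add 10 µM SB431542 and 3 µM CHIR99021 is when cells have spread over about half or more of most islands, while open matrix remains. Renew the treatment daily for three days. Confirm that a central projection stands above a flat base before cutting, and only then estimate how many colonies each library requires.

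If tissue is still scarce: Fuller islands tend to give longer protrusions, provided that they are not confluent. This trend is only loosely characterized, so test coverages near 50%, 70% and 90% against full islands in your line, recording protrusion frequency and height.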